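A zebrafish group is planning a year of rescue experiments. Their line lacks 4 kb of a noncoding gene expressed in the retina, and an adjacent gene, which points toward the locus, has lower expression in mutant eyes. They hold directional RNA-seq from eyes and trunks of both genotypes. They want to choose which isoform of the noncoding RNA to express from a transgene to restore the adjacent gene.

**1. What must be settled before choosing an isoform?**

The plan assumes that losing the RNA caused the drop. But if transcription starts upstream of the annotation, the promoter may have survived while its terminator was deleted. The resulting transcript could run antisense through the neighbor and lower its expression. A transgene would leave that process intact.

**2. How can the existing data guide the decision?**

Display unique reads from each strand across the locus and both neighbors, magnifying faint intergenic coverage. Locate real starts and ends in wild-type eyes, including unannotated antisense RNAs, which can extend into even a divergent neighbor. Then see whether mutant coverage crosses the junction and reaches either gene. Confirm continuity by strand-specific RT-PCR. Extensions should be missing from trunks if the promoter is silent there.

**3. What should they build?**

If an extension appears, they should insert a terminator first, because observing readthrough does not prove that it causes the drop. If adequate coverage shows none, rescue is a reasonable way to help separate the RNA's role from those of transcription and DNA elements.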